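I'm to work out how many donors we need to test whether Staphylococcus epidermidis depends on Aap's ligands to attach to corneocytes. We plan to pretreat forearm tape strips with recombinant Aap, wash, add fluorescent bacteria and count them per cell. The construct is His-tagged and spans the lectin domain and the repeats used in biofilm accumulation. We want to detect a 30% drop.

Any donor number assumes that the treatment only removes attachment sites. But this blocker includes a part whose job is to stick to copies of itself, and the cells I'm adding carry those copies. Such a molecule can cover one foothold while offering another.

Here, Aap on the corneocyte might catch Aap on the bacteria. The drop would shrink, and I'd dismiss ligands that matter. More donors would only make that error more precise. The S. aureus FnBPB domain can leave counts unchanged and produce clumps even without added zinc, possibly by this route. For our construct it's a suspicion, which I can check by seeing whether immobilised protein captures Aap-positive but not Aap-negative bacteria.

So I'll size the study around a different blocker, a protein verified to share the ligand without binding Aap. First comes a pilot with three donors, each split among that protein, buffer, our construct and a related nonbinding domain. I'll start all proteins at 6 µM for 40 minutes, count at least ten cells per condition blind, and record the fraction of bacteria in clumps. The variation between donors with the alternative blocker will set the final number.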